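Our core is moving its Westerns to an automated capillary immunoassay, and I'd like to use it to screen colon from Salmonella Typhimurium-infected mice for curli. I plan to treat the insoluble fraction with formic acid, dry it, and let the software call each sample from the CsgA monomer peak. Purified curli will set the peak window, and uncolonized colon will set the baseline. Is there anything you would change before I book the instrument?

I would change the extraction and add a conventional blot. On slab gels, infected mouse colon treated once with acid leaves anti-curli signal in the well, whereas purified curli gives subunit bands. That knowledge comes from gels, and your instrument may handle such material differently, but a monomer window cannot count CsgA that is still in fibers.

For each 50 mg of tissue, take the SDS-boiled, water-washed pellet through three cycles. Each consists of adding 500 µL of 90% formic acid under a hood, freezing for 1 hour at −80°C, and lyophilizing for 24 hours with acid-compatible equipment. This gives monomer and dimer on blots, though not for every animal. Run part of each extract, including the uncolonized control, on a slab gel and transfer it with the wells attached.

You may wonder why the outcomes differ. Incomplete depolymerization after one cycle is the likely explanation, although samples containing different amounts of curli could produce the pattern too. You needn't resolve that first, since under neither explanation does a good standard peak prove recovery from colon. Book the instrument for three-cycle extracts, and change the software's negative call to "CsgA not detected."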